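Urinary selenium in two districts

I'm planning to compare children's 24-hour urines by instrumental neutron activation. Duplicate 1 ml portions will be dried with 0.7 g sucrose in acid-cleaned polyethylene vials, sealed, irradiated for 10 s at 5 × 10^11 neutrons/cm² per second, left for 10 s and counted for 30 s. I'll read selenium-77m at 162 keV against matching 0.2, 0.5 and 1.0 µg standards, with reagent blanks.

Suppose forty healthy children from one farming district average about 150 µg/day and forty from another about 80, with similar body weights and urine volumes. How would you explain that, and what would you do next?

I start with what the detector sees, which is gamma rays near 162 keV, whatever emits them. Assuming roughly 0.7 to 1 litre of urine daily, each portion holds about 0.1 to 0.2 µg of apparent selenium.

Could that be something else? Indium-116m2 emits there, but its 2.18-second half-life leaves only about 4% after the wait, against two-thirds for selenium-77m. Hafnium-179m1 emits at 161 keV and decays almost in step with selenium, so timing won't separate them, but it would show a much stronger line at 214 keV. Either element would need to reach at least micrograms per litre to matter, whereas urine normally contains nanograms to tens of nanograms per litre. Both are poorly absorbed, so neither plausibly explains this gap.

Activated sodium and chlorine raise the continuum under the peak, which costs precision, especially as the samples sit at or below my lowest standard. Without selenium, though, I would see that continuum with essentially no net peak, and the blanks would reveal any contribution from sucrose or vials. I can't see background noise creating a nearly twofold difference between means of forty children.

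I would therefore read this as a real difference in selenium excretion, most likely reflecting higher dietary intake in the first district through its soil and locally grown food. Urine is the main excretion route, and body size and urine volume are similar. Both means are high for children, so both districts may be selenium-rich, although that alone doesn't establish toxicity.

Next I would record diets, food origins and supplement use, and measure selenium in staples, water and soil. I would confirm sustained exposure in blood or toenails, compare estimated intakes with age-specific upper limits, and check for hair loss and nail changes.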